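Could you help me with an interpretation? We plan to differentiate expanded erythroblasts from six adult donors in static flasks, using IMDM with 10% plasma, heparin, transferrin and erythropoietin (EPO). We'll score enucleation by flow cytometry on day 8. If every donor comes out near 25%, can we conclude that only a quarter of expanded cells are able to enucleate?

Your donors vary, but their surroundings never do. A limit imposed by shared surroundings recurs in every replicate, and so passes for a property of the cells. Here all six share a basal medium, and you would probably underestimate what they can do by day 8.

IMDM can itself hold back terminal differentiation, even with 10% plasma. Expect about 20–30% enucleation in it, against over 50%, and more cells, in human plasma-like medium (HPLM). The evidence comes from one laboratory, and the responsible components are unknown.

Split at least three donors' cells between the two bases, matching supplements, density and feeding. Give both 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, which is all that HPLM needs. Until then, report your figure as day 8 enucleation in IMDM, and name the base as a likely limitation.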